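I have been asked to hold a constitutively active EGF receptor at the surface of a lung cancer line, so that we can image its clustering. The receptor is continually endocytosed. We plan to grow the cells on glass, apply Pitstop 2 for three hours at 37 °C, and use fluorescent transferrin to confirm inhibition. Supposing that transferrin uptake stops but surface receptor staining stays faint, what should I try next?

I would have shut one way in, with evidence about that way only. Where a second mechanism can deliver the same result, losing the first seems to change nothing. Aphids on virus-infected plants come to mind: a host mutation can remove the feeding deterrence that stunts them, yet they stay small, apparently because the plant is now toxic.

Here the unchanged result would be a dim cell surface, and the hidden mechanism might be raft uptake. I could wrongly decide that this receptor never uses clathrin. In mast cells, blocking clathrin alone can deplete mutant Kit within three hours, probably by diverting it through rafts to faster destruction. Findings vary between labs even for Kit, so for my receptor this is only a suspicion.

Before raising the dose, I will compare vehicle, 50 µM Pitstop 2, 1 µg/mL of the raft disruptor filipin, and both together for three hours. I will image one set and blot another for mature receptor against a loading control. If the suspicion is right, Pitstop 2 should weaken the band and the pair should restore it. I will adopt the double block only if it gives both membrane staining and a preserved band.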